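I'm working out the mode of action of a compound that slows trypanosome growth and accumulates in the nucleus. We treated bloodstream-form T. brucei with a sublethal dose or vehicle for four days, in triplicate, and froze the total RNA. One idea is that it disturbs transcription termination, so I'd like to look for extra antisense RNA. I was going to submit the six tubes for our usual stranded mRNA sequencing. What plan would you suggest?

Have each tube made into two stranded libraries, one oligo(dT)-selected and one random-primed after rRNA depletion. Your usual service could reveal local peaks resembling base J loss but overlook a unit-wide rise resembling H4v loss. Depletion detects that rise but misses the peaks, probably because its baseline antisense is at least tenfold higher.

Normalize to total mapped reads, divide treated by vehicle within each preparation, and assess unit ends and whole units separately. These expectations come from mutants and may not fit your compound, so include those mutants' RNA as controls if possible.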